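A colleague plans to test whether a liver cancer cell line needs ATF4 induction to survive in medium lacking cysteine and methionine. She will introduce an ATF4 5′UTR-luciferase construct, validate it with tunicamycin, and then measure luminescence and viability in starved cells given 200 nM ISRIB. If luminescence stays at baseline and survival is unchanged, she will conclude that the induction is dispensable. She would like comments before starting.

She could end up calling ATF4 induction dispensable in cells that still have some. In HEK293T cells deprived of these amino acids, this dose of ISRIB suppresses reporter induction completely and endogenous ATF4 only partially. Both are suppressed under tunicamycin, so her validation would give no warning. The mismatch is established for HEK293T cells and one construct, and her liver line needs its own evidence.

I recommend that she immunoblot endogenous ATF4 in the cells used for the viability assay, at the starvation times relevant to survival. She should compare fed and starved cultures with and without ISRIB, and add a tunicamycin pair (2 µg/ml), in which a block confirms that the compound is working. No matched comparison has established that the blot is the superior assay, but it does register the protein that ISRIB leaves behind.

If ATF4 remains above the fed level, unchanged survival shows only that the cells tolerate whatever reduction occurred. In that event, she should remove ATF4 genetically and repeat the viability assay.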